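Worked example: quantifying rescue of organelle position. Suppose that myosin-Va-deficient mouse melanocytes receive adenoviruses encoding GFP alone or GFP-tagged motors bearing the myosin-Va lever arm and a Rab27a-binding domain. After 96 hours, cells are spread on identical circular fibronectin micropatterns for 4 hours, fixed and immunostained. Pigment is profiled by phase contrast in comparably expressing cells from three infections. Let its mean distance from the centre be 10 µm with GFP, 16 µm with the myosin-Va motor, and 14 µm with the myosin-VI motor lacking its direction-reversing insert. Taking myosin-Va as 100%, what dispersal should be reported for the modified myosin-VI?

Pigment lies 10 µm from the centre even without a rescuing motor, so only displacement beyond that baseline counts as rescue. Myosin-Va adds 6 µm and the modified myosin-VI adds 4 µm. Dividing 14 by 16 would give 87.5%, but would credit both motors with spread already present in the GFP control.

If the baseline-corrected figure proved misleading despite sound controls, one possible cause would be unequal delivery of motor to melanosomes, since comparable GFP fluorescence does not guarantee comparable recruitment. To explain the whole gap, the myosin-VI construct would need to be recruited substantially less well. Both constructs share the same Rab27a-binding domain and lever arm, which makes a large difference unlikely, and the immunostained cells allow localization to be inspected. Nor is outward movement suspicious, because removing the reversing insert is expected to make myosin-VI move towards actin plus ends, as myosin-Va does.

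Another unseen step is the conversion of pigment into image signal. Overlapping melanosomes in a central cluster can be undercounted, pushing the measured mean outward, particularly in GFP cells. However, with the other values fixed, even a 1 µm overestimate of that baseline would only change the result from 67% to 71%. Spread melanocytes are thin, and the same patterns and imaging apply throughout, so this is unlikely to alter the conclusion.

The dispersal to report is therefore (14 − 10)/(16 − 10) × 100, or about 67% of the myosin-Va rescue, with GFP defined as 0%. The three raw distances should accompany it, with uncertainty calculated across the three infections. The figure describes the pigment distribution attained in this assay and does not imply that the motor moves at two-thirds the speed of myosin-Va.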